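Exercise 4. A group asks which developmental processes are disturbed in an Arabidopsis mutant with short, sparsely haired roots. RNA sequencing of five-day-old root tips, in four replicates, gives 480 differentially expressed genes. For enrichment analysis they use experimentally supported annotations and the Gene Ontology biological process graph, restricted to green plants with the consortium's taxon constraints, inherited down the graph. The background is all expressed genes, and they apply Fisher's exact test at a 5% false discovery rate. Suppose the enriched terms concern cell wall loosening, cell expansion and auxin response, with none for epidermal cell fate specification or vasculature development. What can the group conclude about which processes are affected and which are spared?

The mutant has short roots with few hairs, and its 480 differentially expressed genes are enriched for wall loosening, expansion and auxin response. Those terms fit the phenotype. Four replicates are reasonable, expressed genes are the appropriate background, and Fisher's test with false discovery control is standard. Overlapping terms may share many genes, so they are not three independent findings, but that does not invalidate them.

The missing terms need more thought, because a term can only be enriched if it reaches the test. The graph was filtered by taxon constraints inherited from parent terms. That is sensible in principle, but epidermis and vasculature name structures in both animals and plants. A term with a plant-sounding label may sit beneath an animal-restricted ancestor and be removed, together with any Arabidopsis annotations attached to it. The relevant plant biology may instead appear under plant epidermis, trichoblast, xylem or phloem terms. I cannot tell from the description whether these two terms survived, so their absence might mean that they were never tested.

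Even a tested term could be missed. Experimental annotations are reliable but incomplete, small gene sets give little power, and a change in one fate regulator can alter a tissue without enriching its category. Whole root tips also dilute changes confined to a few cells. Sparse hairs could arise from either failed specification or failed outgrowth, so the phenotype gives no reason to declare cell fate intact.

The positive results have a milder limitation. A shorter root may contribute different proportions of dividing and elongating cells, so these signatures could be consequences of the defect.

I would conclude that expression of genes associated with wall loosening, cell expansion and auxin response is altered, and that no process has been shown to be spared. My one check would be whether the two missing terms and their plant counterparts remain in the filtered graph with enough annotated genes to test. I am fairly confident of the positive reading, and very sure that the absences cannot establish normal development.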